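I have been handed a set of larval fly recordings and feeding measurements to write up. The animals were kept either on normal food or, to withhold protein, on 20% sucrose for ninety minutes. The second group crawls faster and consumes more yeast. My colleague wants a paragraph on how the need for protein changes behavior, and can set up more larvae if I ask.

Ninety minutes on sugar that strong creates thirst along with protein hunger, and larvae drink around twice as much afterward. So I cannot borrow the yeast result to explain the recordings. Each behavior needs its own rescue.

I'll ask for treated larvae given 15 minutes of water only, recorded alongside fed and still-treated ones. I expect ordinary crawling to return while protein is still missing, which would implicate water loss. For feeding, I'll ask whether restoring protein removes the extra appetite. Meanwhile, my paragraph must leave the cause of the speed open.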